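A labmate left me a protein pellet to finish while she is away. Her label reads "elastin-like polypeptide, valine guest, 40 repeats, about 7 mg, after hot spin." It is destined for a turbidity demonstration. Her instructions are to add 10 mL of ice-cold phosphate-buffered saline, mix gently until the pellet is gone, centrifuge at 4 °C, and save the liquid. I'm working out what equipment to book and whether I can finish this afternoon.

This comes to 0.7 mg/mL, so is cold mixing enough? It can fall short for short, very hydrophobic chains, notably leucine versions near 20 repeats above roughly 0.4 mg/mL. Those can stay aggregated long after cooling past their assembly temperature, and they call for minimal warm time and bath sonication on ice ahead of the cold spin. Even at 40 repeats, leucine could leave particles at this concentration.

But the label says valine. That guest is less hydrophobic, and a 40-repeat valine chain goes back into solution with ordinary cooling. Her instructions suit it, and the cold centrifuge is all I need to book.

I'll add the 10 mL, mix gently on ice until the pellet dissolves, spin at 4 °C, and keep the supernatant. Labs have had mixed results over which constructs redissolve, so when I take the routine concentration reading I'll check that it accounts for roughly her 7 mg before I throw out the spin tube. This afternoon should be enough.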